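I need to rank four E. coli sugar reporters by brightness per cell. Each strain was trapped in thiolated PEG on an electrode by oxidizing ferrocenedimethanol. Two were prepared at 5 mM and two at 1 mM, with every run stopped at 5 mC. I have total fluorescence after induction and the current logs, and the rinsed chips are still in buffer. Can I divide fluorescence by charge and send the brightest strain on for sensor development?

Count the trapped cells before ranking anything. Your 1 mM chips may hold almost no gel, making good reporters look dim. Bacteria probably return oxidized mediator to its reduced form, so below roughly 2 mM, current flows while little crosslinking occurs. Equal charge therefore cannot guarantee equal loading.

Take confocal stacks using a stain independent of the reporter, estimate cells per chip, and divide background-corrected fluorescence by that number. If chips are nearly bare, remake all four strains at 5 mM with identical timing. Longer deposition at 1 mM is unlikely to rescue them.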